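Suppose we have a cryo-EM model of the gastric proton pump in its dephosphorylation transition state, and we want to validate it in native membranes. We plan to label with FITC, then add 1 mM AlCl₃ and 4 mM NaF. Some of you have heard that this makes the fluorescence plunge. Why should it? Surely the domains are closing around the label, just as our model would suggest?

Ordinarily we read each trace as a conformation, but here that risks validating a model with a spurious signal. The plunge does happen, dwarfing the roughly 8% changes from beryllium fluoride, magnesium fluoride and true E2P. Yet it looks more like an artifact than a domain movement. Its mechanism is less clear still: perhaps the mixture reacts with the dye, or perhaps it disturbs the surrounding protein or membrane. So we will use FITC to compare the other two analogs with E2P, and test our aluminum model structurally or, for the antagonist-bound form, by radiolabeled antagonist binding.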